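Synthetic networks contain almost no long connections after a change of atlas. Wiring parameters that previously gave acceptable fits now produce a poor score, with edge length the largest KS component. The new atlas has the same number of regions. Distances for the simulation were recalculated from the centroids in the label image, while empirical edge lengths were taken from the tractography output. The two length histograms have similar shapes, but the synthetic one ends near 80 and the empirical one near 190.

Your new centroids are probably in voxels while the tractography lengths are in millimetres. With 2 mm voxels, 80 becomes 160 mm, and the remaining gap to 190 is plausible because streamlines curve. The long connections may therefore be there already, just measured on the wrong scale.

1. Check the label image's voxel size and the maximum of your whole distance matrix. An adult brain should give roughly 150 to 170 mm, so a maximum near 80 all but confirms it. Convert the centroids with the image affine, for example using nibabel.affines.apply_affine, and recalculate the distances.
2. Use the same definition of length on both sides. Read empirical edge lengths from that corrected Euclidean matrix wherever the real network has an edge, because comparing straight lines with streamlines inflates KS even when the units agree.
3. Rescore or rerun, depending on your distance rule. With a power law, uniform scaling cancels out of the wiring probabilities, so you can simply rescore the existing networks if the voxels are isotropic. An exponential rule depends on the units, so regenerate them.

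If the distances were already in millimetres, step 2 is still the likely fix. Should a shortfall remain, check that centroid order matches the connectivity matrix and that density is unchanged, then refit, since optimal parameters can shift between atlases with equal region counts.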